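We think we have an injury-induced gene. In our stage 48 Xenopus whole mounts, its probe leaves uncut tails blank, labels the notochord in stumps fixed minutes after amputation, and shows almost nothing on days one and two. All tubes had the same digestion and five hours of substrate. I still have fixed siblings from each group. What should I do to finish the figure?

Your stain may simply be tracking when the notochord is open to reagents. Repeat with conditions chosen to reveal it in the sealed, day-old stumps. Lengthen proteinase K to 15 minutes, make every PBS wash with 0.2% Tween last 10 minutes, and leave BM Purple containing levamisole on for around 24 hours, watching sense controls for background. This recipe comes from one laboratory, so confirm the pattern on tissue sectioned before hybridization. Also cut some already fixed intact tails. Specific staining there means the transcript preceded injury.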